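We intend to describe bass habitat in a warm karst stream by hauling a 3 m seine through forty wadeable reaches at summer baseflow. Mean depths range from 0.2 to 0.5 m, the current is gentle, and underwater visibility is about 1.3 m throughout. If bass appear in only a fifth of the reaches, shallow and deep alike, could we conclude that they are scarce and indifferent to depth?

Both claims would rely on the haul being a fair witness to what was there. When the subject can outmanoeuvre the sampler, positives become rare, and a few positives have little power to reveal a pattern. Bass probably swim clear of short nets, though the reason for the poor catches hasn't been established. You could easily call a common fish scarce and overlook a real habitat preference.

I would snorkel these reaches. Visibility of 1.3 m may feel restrictive, but snorkeling tends to beat this seine even near 1 m, and often produces two to three times as many detections. Reduced clarity hampers the net as well, so there's no refuge in choosing it.

Move upstream through 100 to 200 m at about 2 m per minute, in good daylight, and visit each reach at least twice. Record depth, clarity, velocity and temperature. Snorkel detection climbs with depth to about 0.4 m, whereas seine detection doesn't, so raw sightings could suggest a preference that isn't there. Fit an occupancy model with depth and depth squared in the detection part, and test depth separately in the occurrence part.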